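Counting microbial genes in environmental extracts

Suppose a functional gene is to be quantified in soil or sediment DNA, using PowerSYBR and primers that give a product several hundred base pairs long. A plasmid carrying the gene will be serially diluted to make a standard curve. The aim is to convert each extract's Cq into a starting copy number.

Under these conditions, the diluted standards contain so little total DNA that they amplify less efficiently than DNA-rich extracts. The difference compounds with every cycle, so the extracts' copy numbers are overestimated, even when the curve has an acceptable slope. Supplying background DNA largely closes the efficiency gap and reduces the overestimate. As routine practice, choose a non-target DNA that the primers do not match, such as pUC19, and include it at 0.05 ng/µL final in the whole master mix, so that standards, samples and blanks all receive it.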